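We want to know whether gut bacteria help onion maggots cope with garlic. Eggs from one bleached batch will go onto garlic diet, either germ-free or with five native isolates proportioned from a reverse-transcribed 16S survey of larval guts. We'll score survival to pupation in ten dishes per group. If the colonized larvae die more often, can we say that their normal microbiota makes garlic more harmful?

Bleach injury is the obvious objection, but both groups share the same treated batch, so it wouldn't explain a difference. I would look instead at the use of an activity-linked signal as a census. Busy cells can contribute far more signal than quiet ones, so a community copied from such a measurement may be badly lopsided.

Here the signal is ribosomal RNA, and the copy is your inoculum. It could contain too much of the leading strain and harm larvae on any diet. You would then blame garlic and the normal microbiota for deaths caused by your recipe.

Proportions can matter as much as membership. An RNA-based mixture can leave onion maggots surviving worse than germ-free ones, although the same strains support them when proportioned from DNA. This may not hold everywhere, and laboratories get mixed results when comparing RNA and DNA surveys, so treat DNA as a starting point to verify.

Survey DNA from replicate gut pools, rescale the five abundances to total 100%, and mix suspensions of equal viable density accordingly. Then run mixture, natural-community and germ-free groups on both onion and garlic. Interpret the garlic result only if the mixture gives survival and weight close to the natural community's on onion.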